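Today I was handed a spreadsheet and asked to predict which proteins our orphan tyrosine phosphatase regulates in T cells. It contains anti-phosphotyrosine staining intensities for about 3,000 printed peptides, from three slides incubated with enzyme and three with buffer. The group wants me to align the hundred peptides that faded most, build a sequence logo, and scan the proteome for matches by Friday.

What would that logo describe? It would show which sequences lose antibody staining. They might have lost phosphate, but they might instead grip the enzyme tightly enough to keep the antibody out, or be attacked by a contaminant. Each process could give a convincing motif on all three slides, and my scan would carry the error into every prediction.

So my first request is a run with buffer, wild type and a catalytic mutant at matched concentration. I will score spots that stain well as 1 − (treated signal / buffer signal). If the mutant fades as many spots or more, which can happen, fading alone cannot define my training set. I can't just subtract its hits, though, because a cysteine mutant may trap the very substrates I want.

I also need one incubation with 100 µM orthovanadate and another with 600 µM soluble phosphopeptide. I expect both to protect the spots, but both could do so simply by keeping the enzyme from binding.

That means looking for bound protein directly, with an antibody against the phosphatase. Another set of slides, buffer included, should get 20 minutes in 6 M urea, 20 minutes in 3 M urea and water washes before phosphotyrosine staining. Spots that recover were covered up. Those that stay faint were probably changed chemically.

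Above all, I want to see product. We should test the leading peptides in solution beside a random non-hit and a known substrate, quench timed samples with 1% trifluoroacetic acid, and quantify both forms by HPLC. The hits should convert while the non-hit stays intact.

Initial rates on both sides of KM, fitted to v = kcat[E][S]/(KM + [S]), will give kcat/KM. If that is far below the values for related enzymes, I should check structural relatives for non-protein substrates to try, since a proteome scan would never find those.

Anything I send on Friday will be labeled a provisional motif for reduced antibody signal.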